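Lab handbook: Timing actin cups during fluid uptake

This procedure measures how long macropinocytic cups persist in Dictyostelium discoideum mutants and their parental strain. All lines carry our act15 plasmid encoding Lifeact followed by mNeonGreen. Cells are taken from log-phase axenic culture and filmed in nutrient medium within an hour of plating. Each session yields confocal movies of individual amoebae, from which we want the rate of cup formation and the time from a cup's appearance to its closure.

Use the existing plasmid. A free C-terminus on mNeonGreen becomes a concern when Dictyostelium develops, because much of the fluorescence can vanish by the slug stage. These cells are growing and stay in nutrient medium throughout. Lifeact works in either orientation under those conditions, so recloning would gain nothing.

1. Harvest all strains at a similar density. Culture condition affects fluid uptake and could otherwise be mistaken for an effect of the mutation.
2. Plate the cells sparsely on glass in low-fluorescence nutrient medium and allow about 30 minutes for settling. This reduces background and keeps cell outlines separate.
3. Inspect the labeling. Choose moderately bright cells without aggregates, because heavy Lifeact expression can disturb actin. For a new line, confirm the pattern by staining a parallel dish with phalloidin.
4. Collect a small stack every few seconds for about ten minutes at low laser power. Stacks keep moving cups in view, and gentle illumination keeps cells from rounding up.
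5. Hold temperature and acquisition settings constant, and include the parental strain each day. This keeps differences between sessions from appearing as differences between strains.
6. Subtract background and mark each cup's first appearance and closure. Lifetime is the number of intervening frame intervals multiplied by the interval length. Record failed cups separately, because they have no closure time.
7. Divide each cell's count of new cups by the minutes observed. Summarize by independent culture, since cups from one cell are not independent replicates.

Revisit the construct only if a project extends into multicellular development. In that case, put mNeonGreen ahead of Lifeact, or use Achilles where a fluorophore must be last or unfused. Experience of the developmental loss varies among laboratories, so check it then by comparing growing cells with whole slugs. The uptake assay needs no such comparison.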